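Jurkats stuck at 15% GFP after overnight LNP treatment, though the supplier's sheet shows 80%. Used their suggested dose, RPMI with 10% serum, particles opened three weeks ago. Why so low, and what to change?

My first suspect is a mismatch with the supplier's conditions, especially ApoE. Many LNPs rely on it for uptake, and T cell protocols often add it or use serum-free medium. Check the sheet for both, and whether the dose is per cell or per mL. Try 1 µg/mL recombinant ApoE, or four hours without serum before restoring it to 10%.

Next is particle age. Three weeks after opening can cost potency, particularly after refreezing or storage diluted. Compare with a fresh vial, then aliquot and store as directed.

Third is the cells. Jurkats transfect best in log phase, so split them the day before, keep them below a million per mL and check that viability exceeds 90%.

One plate should separate these. Seed 50,000 cells in 100 µL and test the suggested dose and three times that in your usual medium, with added ApoE, and with the serum-free start. Include untreated cells and, if available, fresh particles and some HEK293T wells. Rescue by ApoE or serum removal points to uptake, while weak expression in HEK293T too points to the particles.

Read at 24 hours on live singlets and overlay the histograms, since a small shift of the whole peak means most cells are expressing dimly. If treatment adds a GFP-negative population with lower forward scatter, check it with propidium iodide and Annexin V. LNP-damaged cells can slip past a fixable viability dye and lower the percentage, though that is unlikely to explain your whole gap. If fresh particles still fail under the supplier's exact conditions, request another lot or electroporate GFP mRNA.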